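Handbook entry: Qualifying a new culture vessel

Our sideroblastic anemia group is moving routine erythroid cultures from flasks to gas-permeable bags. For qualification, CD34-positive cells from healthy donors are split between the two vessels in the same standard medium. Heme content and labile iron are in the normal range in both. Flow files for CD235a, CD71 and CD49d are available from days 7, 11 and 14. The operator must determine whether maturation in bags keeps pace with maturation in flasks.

1. Confirm that marker staging applies. CD71 and CD49d can fall together without greater maturity when heme synthesis is defective or cells are iron loaded, and morphology must then decide the direction. These are healthy cells with normal heme and iron, so use the usual flow analysis.

2. Gate live, single, CD235a-positive cells. Dead cells and doublets distort marker intensities.

3. Apply the laboratory's established CD71 and CD49d gates identically to both vessels, and check the instrument controls for each date. This keeps detector drift from looking like differentiation.

4. Calculate the fraction in each stage gate. Read movement toward low CD71 and low CD49d as advancing maturation, because both decline during normal terminal differentiation.

5. Compare bag with flask within each donor across all three days. Pairing accounts for donor variation, and a statement about pace requires the time course.

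6. Report the stage distributions with yield and viability, and judge them against the usual acceptance limits. Nothing here calls for additional cytospin staging, a metabolic rescue or an offset control harvest.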